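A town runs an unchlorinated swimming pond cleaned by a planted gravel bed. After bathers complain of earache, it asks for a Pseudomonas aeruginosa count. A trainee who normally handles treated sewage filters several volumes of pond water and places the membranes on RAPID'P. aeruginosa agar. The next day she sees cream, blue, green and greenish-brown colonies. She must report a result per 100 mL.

**Question 1. Which colonies should she treat as candidates?**

She should use membranes with 10–80 colonies after 21 ± 3 hours at 41.5 °C and mark everything blue, green or brown, mixtures included. Accepting brown matters most, because the majority of true colonies carry that tinge. The manufacturer's blue to blue-green description could miss over half of them in a pond. In her sewage samples it would miss the great majority, and the purely blue or green colonies there are mostly other organisms.

**Question 2. The candidates have already grown over selective agar. What could a second plate of it add?**

Growing on a membrane does not prove that an organism can grow in contact with the medium, although the reason is unsettled. She should streak every candidate straight onto the same agar, at most eight to a plate, repeat the incubation and retain those that come back blue, green or brown. Nearly all P. aeruginosa return, whereas many other bacteria do not. She can expect to drop about one pick in seven from ponds and one in four from effluent. Her result per 100 mL is retained colonies × 100 / millilitres filtered. Any isolate kept for a collection also needs MALDI-TOF identification.

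**Question 3. How can she tell whether this works in her pond?**

Evidence for naturally contaminated ponds is thin, so she should identify all colonies on several membranes, even cream ones. Parallel streaks on non-selective agar let her identify those that fail. She then tallies true and false positives (TP, FP) and negatives (TN, FN), both before and after restreaking. Sensitivity is TP/(TP+FN), specificity is TN/(TN+FP), and the false share of candidates is FP/(TP+FP). Success means a much smaller false share with almost unchanged sensitivity. Another medium or temperature would need its own check.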